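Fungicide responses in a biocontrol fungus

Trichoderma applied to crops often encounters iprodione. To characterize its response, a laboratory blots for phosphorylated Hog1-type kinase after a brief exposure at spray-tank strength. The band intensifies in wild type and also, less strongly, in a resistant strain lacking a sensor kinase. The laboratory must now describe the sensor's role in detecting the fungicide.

A dose far above that needed to stop growth can partly bypass a sensor, so this blot may understate its role. Find the concentration that inhibits wild-type growth by 90%, then treat both strains with vehicle and about 1, 10 and 100 times that amount. Measure induction against each strain's own vehicle control. Decide whether the sensor is required at the lowest doses that clearly activate wild type, and state that range. Whether and where bypass begins must be established for each fungus, drug and protocol.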